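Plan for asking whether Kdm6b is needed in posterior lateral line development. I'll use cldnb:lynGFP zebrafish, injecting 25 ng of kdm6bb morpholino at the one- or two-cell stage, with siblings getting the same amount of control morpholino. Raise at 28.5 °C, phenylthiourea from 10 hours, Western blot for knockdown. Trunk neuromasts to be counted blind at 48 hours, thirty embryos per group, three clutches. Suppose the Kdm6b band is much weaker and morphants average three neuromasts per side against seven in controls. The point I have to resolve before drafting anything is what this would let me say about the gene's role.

The weaker band would show that the morpholino reduces Kdm6b, but not that this reduction causes the missing neuromasts. The difficulty is the dose. Morpholinos are usually used at a few nanograms, and at 25 ng off-target effects, including p53-dependent cell death, are likely. These depend on sequence, so an equal amount of control morpholino does not exclude them. The lateral line primordium is sensitive to cell loss, and toxicity could readily halve the count.

Developmental delay adds to the problem. The primordium reaches the tail only at around 40–48 hours, so embryos running several hours late would have deposited fewer neuromasts. Phenylthiourea is shared by both groups and is unlikely to explain the gap.

The result would therefore support only the statement that this morpholino lowers Kdm6b and reduces neuromast number at 48 hours. It would not establish that the gene is required. Before drafting that claim, titrate the dose down, match embryos by stage, recount at 72 hours, and test p53 dependence and rescue with morpholino-resistant mRNA. The strongest test is a kdm6bb mutant. If that looks normal, injecting it separates genetic compensation from toxicity, because neuromast loss in an embryo lacking the target must be off-target.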